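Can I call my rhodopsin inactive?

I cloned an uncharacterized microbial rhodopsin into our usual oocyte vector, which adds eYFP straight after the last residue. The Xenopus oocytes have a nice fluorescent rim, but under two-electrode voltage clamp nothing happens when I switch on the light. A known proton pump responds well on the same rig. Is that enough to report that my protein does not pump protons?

No, for now it is undetermined. A directly attached C-terminal eYFP can silence a working pump, and a bright rim says nothing about activity. Even a small epitope can do the same.

Compare your fusion with two more constructs in one oocyte batch. The first is the untagged protein with its native C terminus. That may reach the surface poorly, so also build this, in order: rat gastric H+/K+-ATPase β-subunit residues 1–105, the first ten residues of Coccomyxa rhodopsin, your protein minus any predicted targeting peptide, the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 ER export signal.

Inject about 30 ng of cRNA, keep the cells for two to three days at 16°C in 1 µM all-trans-retinal, and record from −120 to +30 mV beside your control.

If dropping the tag alone restores current, the tag is implicated. If everything stays silent, try an independent assay with untagged protein. This advice rests on essentially one rhodopsin, and many tolerate fusions, so let the comparison decide for yours.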